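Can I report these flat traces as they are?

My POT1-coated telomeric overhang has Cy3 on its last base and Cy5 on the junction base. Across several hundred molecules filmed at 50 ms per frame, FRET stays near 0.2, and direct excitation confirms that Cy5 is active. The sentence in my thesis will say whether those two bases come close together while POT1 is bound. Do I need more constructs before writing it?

Best answer: Go ahead and report the data you have. Extra acceptor positions matter when low FRET is used to claim that an overhang never loops back, since its tip could reach a part of the duplex away from the dye. Your sentence concerns only the two bases carrying the labels, and their separation is what your measurement follows. Apply the usual background and leakage corrections, show representative traces beside the histogram, and write that no close approach between the labeled bases was detected at 50 ms resolution.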